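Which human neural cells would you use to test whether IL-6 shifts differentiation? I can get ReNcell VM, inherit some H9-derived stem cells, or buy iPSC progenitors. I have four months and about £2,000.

I'd take the H9-derived cells, provided they're already neural stem cells, reasonably low passage (ideally below 10, as later cells may respond less), and come with a protocol that works locally. They should make both neurons and astrocytes, and they leave your money for medium, cytokines and antibodies. Confirm that the transfer agreement and any embryonic stem cell approvals cover you, since paperwork could eat your four months.

Give them three weeks to prove themselves. Test for mycoplasma, bank ten vials, and withdraw growth factors to check that they make neurons. Include LIF or CNTF at 10 to 20 ng/ml as a test of glial competence, because early progenitors can be strongly neurogenic and may not show an astrocyte shift even when IL-6 signals properly.

ReNcell VM is my fallback, and the better choice if the H9 cells have an uncertain history or are still pluripotent. It grows easily and gives neurons and glia within two weeks, but it is v-myc immortalised and can express GFAP before differentiation, which complicates interpretation. I'd only buy iPSC progenitors if you needed a particular genotype, as a vial and its medium could take half your budget or more.

Whichever you use, test IL-6 with and without soluble IL-6 receptor. Human neural progenitors often express little of the membrane receptor, so IL-6 alone can give a misleading negative. Start with vehicle, 20 ng/ml IL-6, 100 ng/ml soluble receptor, and both together, and check phospho-STAT3 after 15 to 30 minutes. Then differentiate for 14 to 21 days, refreshing every two days, and count DCX or MAP2, GFAP with S100B, and total nuclei. STAT3 drives GFAP directly, so GFAP alone won't establish a change of fate. If STAT3 responds but the markers stay flat in Neurobasal/B27, compare KnockOut DMEM/F-12 with 2% B27 before calling it negative. The base can mask differentiation responses, though that is uncertain for IL-6.

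Allow roughly £700 for medium and coating, £450 for cytokines and £600 for antibodies, keeping the rest in reserve. A month of setup and two months for three staggered, independent differentiations leaves you a month for repeats and analysis.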